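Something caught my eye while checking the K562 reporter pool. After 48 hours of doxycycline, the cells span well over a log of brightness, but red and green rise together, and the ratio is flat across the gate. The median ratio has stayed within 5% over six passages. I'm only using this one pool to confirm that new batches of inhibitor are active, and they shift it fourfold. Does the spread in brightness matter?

No, the spread doesn't matter for this use. A log or more of brightness is normal in a doxycycline-induced pool, where cells differ in integration site, copy number and induction. Red and green rising together with a flat ratio shows that the ratio is cancelling that variation, as it should. A fourfold response against a baseline stable to within 5% is ample for confirming inhibitor activity, so there is no need to sort or clone.

Keep the induction time, gate and cytometer settings consistent, and run vehicle and a known good batch alongside each new one. If you ever want to catch a partly degraded batch, include a dose near the EC50, because a saturating dose can hide lost potency.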